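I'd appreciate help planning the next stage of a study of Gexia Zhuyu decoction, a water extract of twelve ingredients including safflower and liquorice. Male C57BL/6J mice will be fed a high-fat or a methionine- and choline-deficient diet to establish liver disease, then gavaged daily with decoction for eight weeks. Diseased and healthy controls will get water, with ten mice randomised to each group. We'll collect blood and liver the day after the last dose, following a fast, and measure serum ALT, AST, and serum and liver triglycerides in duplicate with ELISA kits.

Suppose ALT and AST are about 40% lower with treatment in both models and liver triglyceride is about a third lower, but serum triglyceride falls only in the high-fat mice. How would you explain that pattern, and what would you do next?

If this result later proved misleading despite good controls, I'd look first at what water gavage can't mimic, namely decoction constituents in the samples. Safflower pigments or reducing polyphenols can disturb colour and peroxidase readouts, and your triglyceride kit is presumably enzymatic, whatever its label says. But enough would have to survive a day's clearance to lower several different assays by 30–40%, while sparing serum triglyceride in one model. That is unlikely, as is a disease-independent drop of that size in both enzymes and liver fat. Spiking standards into treated and control samples would check for interference cheaply.

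The other thing water can't match is nutrition. The extract might supply choline or methionine, or reduce appetite. Replacing the missing nutrients would take roughly milligrams of choline and ten or more milligrams of methionine daily, probably well beyond a small herbal gavage. Eating less could help the high-fat mice, so record intake and weight, but it is a poor explanation for similar benefit in deficient mice that are already losing weight.

I'd read the pattern as less liver injury and steatosis in both models, with the serum difference arising from the diets. High-fat mice have a lipid surplus and continue exporting triglyceride as VLDL, so their serum level has room to fall. Methionine and choline deficiency restricts phosphatidylcholine synthesis and VLDL export, trapping fat in the liver and leaving serum triglyceride already normal or low. Check that against your healthy controls. Next, confirm the benefit with H&E scoring, Oil Red O and Sirius Red, since your current measurements don't establish effects on inflammation or fibrosis. Then run a dose response with a decoction-treated healthy group, adding pair-feeding if intake falls, and examine lipogenesis, fatty acid oxidation and inflammatory markers to look for the mechanism the models share.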